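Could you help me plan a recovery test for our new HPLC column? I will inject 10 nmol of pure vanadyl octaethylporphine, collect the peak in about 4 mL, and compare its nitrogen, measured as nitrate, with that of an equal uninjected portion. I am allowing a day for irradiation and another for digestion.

You can save the first day, because 0.05 M K2S2O8 in 0.5 M NaOH oxidizes nearly all this compound's nitrogen to nitrate without UV. Dry both portions under high-purity N2, add that reagent, and autoclave, starting with 55 min at 120°C. Run a matching blank for each, since your eluate's solvent will add around 0.5 nmol N. Recovery is collected nitrate divided by uninjected nitrate, both blank-corrected.

When you move to natural extracts, retain the 6 h irradiation until treated and untreated splits give matching yields and δ15N. For this column test, leave it out.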